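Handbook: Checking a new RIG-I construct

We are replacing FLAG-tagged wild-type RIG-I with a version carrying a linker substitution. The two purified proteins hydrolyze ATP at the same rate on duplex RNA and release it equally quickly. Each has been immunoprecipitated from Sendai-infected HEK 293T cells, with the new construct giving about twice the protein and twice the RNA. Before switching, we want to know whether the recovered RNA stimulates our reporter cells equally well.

1. Check whether the construct can release RNA. Hydrolysis-deficient RIG-I apparently stays stuck on abundant host duplexes in place of viral ligands, so its recovered RNA is essentially inactive. This construct hydrolyzes ATP and releases duplexes normally, so the ordinary equal-mass comparison is appropriate.

2. Divide RNA yield by recovered protein. Twice the RNA on twice the protein means that loading is unchanged. Better protein recovery explains the extra material, and similar activity per nanogram is a reasonable expectation.

3. Transfect 250 ng of each RNA per well of a 24-well plate, along with a few matching lower doses. The lower doses keep reporter saturation from hiding a difference.

4. Run RNA from irrelevant-protein and RNA-binding-mutant pulldowns of infected cells on the same plate. Subtract this background, because some RNA comes down nonspecifically.

5. Compare the responses across independent preparations, so that variation between pulldowns is included. If they agree within the usual scatter of the assay, adopt the new construct for this purpose.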